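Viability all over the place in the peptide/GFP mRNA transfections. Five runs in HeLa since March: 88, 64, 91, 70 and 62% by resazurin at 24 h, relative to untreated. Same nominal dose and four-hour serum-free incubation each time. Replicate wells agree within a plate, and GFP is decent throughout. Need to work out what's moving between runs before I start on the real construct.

My best bet is cell density at transfection, since a sparse plate gets more peptide per cell. Tight replicates point to something shared by the whole run, and the results could be two groups, about 90% and about 65%, though five runs can't establish that. First I'll line them up against seeding count, confluence, passage, peptide aliquot, complexing time and whether the complexes were fresh or stored. Raw untreated resazurin readings are a rough guide to density if the settings matched.

Next on my list is complex preparation, because mixing, standing time or a repeatedly thawed stock could change aggregation and free peptide. Age may count too, since WRAP5 particles can become gentler after weeks at 4°C and still express well, though other peptides may differ. If the two good runs used stored complexes, I'll compare old and fresh on one plate. After that comes cell condition, with overgrown or late-passage cultures tolerating four hours without serum less well.

One plate should separate these: half, usual and one and a half times the seeding density, each treated with two independently made batches of complex. Every density gets untreated and serum-free mock wells. A density trend means fixing cell number, a batch difference means tightening preparation, and poor mocks implicate starvation or handling.

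From now on I'll count cells, transfect at 70 to 80% confluence, use single-use aliquots, time the complexing, use complexes at a consistent age and keep resazurin incubation fixed and within its linear range. If it still wanders, I'll thaw fresh cells, test for mycoplasma and try a two-hour exposure. Three consistent runs, then on to the real construct.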